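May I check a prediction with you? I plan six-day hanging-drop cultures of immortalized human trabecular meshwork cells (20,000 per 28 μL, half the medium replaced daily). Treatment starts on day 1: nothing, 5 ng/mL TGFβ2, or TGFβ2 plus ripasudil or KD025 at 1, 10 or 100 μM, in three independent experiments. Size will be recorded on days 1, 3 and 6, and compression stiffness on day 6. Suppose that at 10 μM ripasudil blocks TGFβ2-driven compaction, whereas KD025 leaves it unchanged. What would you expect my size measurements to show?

I picture a cell settling to the bottom of the drop, attaching to its neighbours and pulling on them. By day 1 it sits in a loose aggregate, which tightens over the following days. TGFβ2 increases actomyosin tension and matrix deposition, while ripasudil relaxes that tension by inhibiting both ROCK1 and ROCK2.

Could cells in the centre be dying, so that shrinkage only resembles compaction? Twenty thousand cells make a spheroid roughly half a millimetre across, so some central hypoxia is plausible. However, the drop has a short path to air and is fed daily, and all groups start with the same cell number. Even a 20% smaller diameter would require losing about half the volume, specifically with TGFβ2 and in a way that ripasudil prevents. Contraction is much more likely.

I am less sure what a cell experiences at 100 μM, particularly with KD025, where poor solubility and off-target toxicity become plausible. I would check viability before interpreting that dose, but it does not affect the 10 μM comparison.

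I expect similar sizes across groups on day 1, followed by shrinkage even in untreated spheroids. TGFβ2 spheroids should be smaller than untreated ones, probably by day 3 and clearly by day 6. With 10 μM ripasudil they should remain larger than with TGFβ2 alone, near untreated size or above it if basal tension also falls. With 10 μM KD025 they should track TGFβ2 alone. Ripasudil at 1 μM will probably have a smaller effect, and KD025 at 1 μM little or none.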